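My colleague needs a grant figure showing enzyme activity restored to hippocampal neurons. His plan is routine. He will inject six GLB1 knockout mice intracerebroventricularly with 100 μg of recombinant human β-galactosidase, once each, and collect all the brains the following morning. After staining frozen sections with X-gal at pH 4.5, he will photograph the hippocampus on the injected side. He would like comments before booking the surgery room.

The collection should move back by a day. With this dose, sections taken at 3 or 24 hours show activity around vessel-like structures and leave the neurons uncolored. Neuronal staining appears at 48 hours. His schedule risks spending six mice on a figure that suggests the treatment misses its target.

I would not stake all six on the later time yet. Nobody can promise that it holds in every mouse, since it rests on unmeasured images in which neurons were picked out by their look and location. He should start with two or three dosed knockouts at 24 hours and another two or three at 48. All sections should go through one staining run with a neuronal marker, accompanied by wild-type and untreated knockout sections.

If the wild type develops color and the dosed brains have none, he should check cannula placement and enzyme activity. If he gets only vessels on both days, his first move should be to try 72 to 96 hours, with no assurance that it will work. If neurons are already stained at 24 hours, his original schedule can stand.

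Should the application also claim lysosomal delivery, he should start with a Western blot of knockout brain, using purified enzyme to mark the precursor. The mature form runs roughly 20 kDa lower. It is found 24 hours after a course of four 100 μg doses over two weeks, but he cannot count on seeing it after one injection. The blot also cannot assign the enzyme to neurons.

He will probably ask why neurons take two days when patient fibroblasts stain within three hours. We do not know. Slow transport, perhaps along axons, is one guess. Another is that enzyme enters sooner but stays below the stain's detection limit for a while.

He need not resolve that to make the figure. I recommend running the pilot and booking the main collection for 48 hours.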